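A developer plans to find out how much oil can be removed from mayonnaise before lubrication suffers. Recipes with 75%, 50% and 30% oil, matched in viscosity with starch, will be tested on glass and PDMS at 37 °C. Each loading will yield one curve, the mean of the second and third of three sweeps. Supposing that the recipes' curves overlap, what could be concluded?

Each curve stands for a whole sequence of measurements, during which the specimen may change. Agreement between such composite figures does not establish agreement at every stage, because a difference at one stage can be diluted or left out. In muscle cells, for instance, the total amount of a receptor can be normal while the share on the surface, where signals arrive, is much reduced.

The overlooked share here is the nearly intact mayonnaise, present only in sweep 1. Full-fat mayonnaise lubricates best at that stage, but friction can fall proportionally more in thickened recipes, almost closing the gap by sweep 2. They probably have to break down before releasing an oil film. Overlap would therefore show similar lubrication after working. It would not show that over half the oil can go without penalty.

To answer the original question, the developer must keep sweep 1 and analyse the sweeps as three successive states. Every loading should have identical rests, load and temperature. Only sweeps of the same number should be averaged, across fresh loadings from independent batches. The recipes should then be compared in a separate panel for each sweep, with the fractional fall at the low-speed friction peak, (μ₁ − μ₃)/μ₁, calculated for every loading and compared between oil levels.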